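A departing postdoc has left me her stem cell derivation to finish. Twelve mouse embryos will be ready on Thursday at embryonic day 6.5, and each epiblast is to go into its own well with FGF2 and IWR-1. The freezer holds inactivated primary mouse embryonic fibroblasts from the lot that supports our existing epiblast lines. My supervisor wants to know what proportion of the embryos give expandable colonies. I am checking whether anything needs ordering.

The pairing of FGF2 with a WNT inhibitor makes me pause over the feeders. When stage X chicken blastoderm is grown in that sort of medium, it mostly differentiates on primary fibroblasts, and the STO line is the better starting choice. That problem concerns chicken cells, though. My embryos are mouse, and primary fibroblasts are a standard support for mouse epiblast stem cells. This lot already maintains the very cell type I want, so I have no reason to replace it.

I'll plate the feeders on gelatin on Wednesday. On Thursday I'll remove the extraembryonic tissues and visceral endoderm, then seed one epiblast per well. FGF2 stays at our normal mouse concentration, because the low dose suited to chicken has no bearing here. I'll feed daily and passage the outgrowths as small clumps.

The proportion to report is the number of embryos giving expandable colonies divided by the number plated, with OCT4 and SOX2 staining to support their identity. Nothing needs ordering, and her plan can go ahead as written.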